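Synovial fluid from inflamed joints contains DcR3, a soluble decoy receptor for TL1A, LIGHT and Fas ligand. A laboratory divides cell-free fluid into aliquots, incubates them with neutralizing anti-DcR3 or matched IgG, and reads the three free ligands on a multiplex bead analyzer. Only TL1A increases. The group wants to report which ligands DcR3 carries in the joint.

**1. The usual reading ranks the bound pools by their increases, which assumes equal release without testing it. Why could this mislead?**

Each increase is approximately the amount bound times the share that the antibody dislodges. That share can differ among ligands, whatever the "neutralizing" label says and even where binding sites overlap. DcR3 could still be carrying plenty of LIGHT. The precedent comes from a single antibody against another receptor on a plate, so this reagent needs its own test.

**2. What should the laboratory do before reporting?**

Above all, it should challenge existing complexes of each ligand. Coat wells with DcR3, block, and preload one ligand per well, initially at 2 ng/ml for two hours at room temperature. Starting with antibody would reveal only whether it stops new binding.

Maintain that ligand concentration for about six more hours with no addition, matched IgG, or anti-DcR3 at doses bracketing the one used in the fluid. Wash and develop with biotinylated anti-ligand antibody and streptavidin-HRP, checking that binding is clear and the readout unsaturated. With background removed, the displaced share is 1 − (anti-DcR3 signal / IgG signal).

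Then check every bead channel. Adding anti-DcR3 must not shift its standard curve. Excess DcR3 should reduce measured ligand to about Kd / (Kd + R) of the total, with R the molar concentration of receptor sites. These controls validate only the readout.

**3. Suppose TL1A and Fas ligand come off, but LIGHT does not. What can be reported?**

The data support sequestration of TL1A, without establishing its pool size. Fas ligand has a small pool or is lost quickly after release. LIGHT remains undetermined, and the group should measure DcR3–LIGHT complexes directly or repeat the experiment with a reagent proven to release it.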